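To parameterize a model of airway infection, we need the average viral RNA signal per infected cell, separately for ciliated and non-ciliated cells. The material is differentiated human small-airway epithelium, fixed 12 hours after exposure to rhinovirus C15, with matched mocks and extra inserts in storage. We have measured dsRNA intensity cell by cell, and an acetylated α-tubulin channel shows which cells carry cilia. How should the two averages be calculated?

Infection can remove apical tubulin staining while sparing FOXJ1. Let L such ciliated cells have mean signal a, and N truly non-ciliated cells have mean b. Sorting by cilia gives an apparent non-ciliated mean of (La + Nb)/(L + N). When L greatly exceeds N, this mostly measures ciliated cells.

Recovering b requires reassigning those L cells. Co-stain for FOXJ1, group positive or unmistakably tufted cells as ciliated, log tubulin appearance separately, and then average. Published experience is mixed, so first check that infected FOXJ1-positive cells lack tufts more often than their mock counterparts.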